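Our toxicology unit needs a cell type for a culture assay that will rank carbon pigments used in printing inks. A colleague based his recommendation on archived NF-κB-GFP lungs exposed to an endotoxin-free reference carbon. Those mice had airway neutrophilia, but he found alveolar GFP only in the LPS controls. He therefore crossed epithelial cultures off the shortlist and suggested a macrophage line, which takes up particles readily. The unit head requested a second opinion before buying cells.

The shortlist should be reopened, because an assay built on the wrong cell could rank inflammatory pigments as inert. Reporter staining can miss a mild particle response in all cell types at once, and success with LPS says little about sensitivity to weaker signals. Uptake is no evidence of inflammatory activation either.

The choice should rest on transcripts in cells recovered from exposed lungs. Dose ordinary mice with reference carbon, vehicle or LPS, allowing four or more independent preparations per condition. Isolate type II cells and macrophages at about 12 hours, with additional macrophage harvests at 3 and 6 hours. Sort away neutrophils, whose RNA can make macrophages seem activated.

Run qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Express induction as 2^(−ΔΔCt), using Actb and Hprt as references and the matching vehicle fraction as baseline. Model the assay on the population in which several genes repeatedly rise, even if it never stained. Type II cells are the leading candidate for clean carbon, but confirm that the chosen culture retains the response.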